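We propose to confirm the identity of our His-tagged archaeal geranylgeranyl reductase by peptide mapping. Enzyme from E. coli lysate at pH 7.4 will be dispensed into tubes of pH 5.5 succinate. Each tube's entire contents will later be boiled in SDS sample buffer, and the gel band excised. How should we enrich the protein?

Review: Moving a protein between buffers can take it out of solution, which misleads whenever the measurement depends on the dissolved fraction. This reductase is a case in point, since it largely precipitates at pH 5.5 after heat enrichment, and activity assays then call for affinity purification.

Your measurement, however, takes the whole tube. Boiling in SDS will dissolve precipitated enzyme along with the rest, and its peptides will identify it either way.

Use the ordinary heat step. Hold the lysate at 60 °C for 30 minutes at pH 7.4, spin out the host protein, and dispense the supernatant as proposed. Any later cloudiness cannot change the identification.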